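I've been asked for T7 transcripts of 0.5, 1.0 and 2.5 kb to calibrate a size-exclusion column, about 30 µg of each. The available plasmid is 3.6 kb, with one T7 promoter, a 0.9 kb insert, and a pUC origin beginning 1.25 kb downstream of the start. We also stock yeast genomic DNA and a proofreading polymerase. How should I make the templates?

Taking successively longer pieces of one plasmid is tempting, but the longest would spill into DNA that was never meant as template. Such DNA can interrupt an enzyme without any warning on the map. My 2.5 kb standard would cross the origin, and contamination with shorter RNA could shift or split its peak, distorting the calibration.

A pUC origin can cut short about half of T7 transcripts, probably through a chance likeness to a terminator, so this plasmid is good for only 1.25 kb. I'll place reverse primers at 0.5 and 1.0 kb for the small standards. For the largest, I'll amplify 2.5 kb of a yeast gene with a promoter-bearing forward primer. Each DNase-treated pilot must give one band on a denaturing gel before I scale up.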